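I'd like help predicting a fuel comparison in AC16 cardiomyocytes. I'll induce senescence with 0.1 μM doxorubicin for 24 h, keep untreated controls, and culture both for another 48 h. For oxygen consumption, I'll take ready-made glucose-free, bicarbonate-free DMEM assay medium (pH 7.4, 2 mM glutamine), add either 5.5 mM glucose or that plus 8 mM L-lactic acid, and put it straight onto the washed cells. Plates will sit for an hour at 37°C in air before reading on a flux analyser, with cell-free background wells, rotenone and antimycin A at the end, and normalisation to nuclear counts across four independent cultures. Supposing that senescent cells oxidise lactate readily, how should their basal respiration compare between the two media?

If senescent cells oxidise lactate readily, you would expect unchanged or modestly higher basal respiration at matched pH, since ATP demand largely sets the rate. But will the pH be matched? You are adding the free acid, with a pKa near 3.9, so it will release nearly 8 mM of protons. Bicarbonate-free DMEM has about 1 mM phosphate and perhaps 5 mM HEPES, which together can absorb only roughly 3 mM. Without readjustment, the medium will fall to roughly pH 4.

An hour there will acidify the cytosol, inhibit metabolism and probably kill many cells. Background wells and nuclear counts cannot correct for that injury. To test lactate as a fuel, use sodium L-lactate, match the added sodium with NaCl in the glucose-only medium, and adjust both to pH 7.4 at 37°C.

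As written, expect much lower basal respiration in the lactic acid medium, possibly close to the rotenone and antimycin floor, in senescent and control cells alike, however well they can oxidise lactate.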